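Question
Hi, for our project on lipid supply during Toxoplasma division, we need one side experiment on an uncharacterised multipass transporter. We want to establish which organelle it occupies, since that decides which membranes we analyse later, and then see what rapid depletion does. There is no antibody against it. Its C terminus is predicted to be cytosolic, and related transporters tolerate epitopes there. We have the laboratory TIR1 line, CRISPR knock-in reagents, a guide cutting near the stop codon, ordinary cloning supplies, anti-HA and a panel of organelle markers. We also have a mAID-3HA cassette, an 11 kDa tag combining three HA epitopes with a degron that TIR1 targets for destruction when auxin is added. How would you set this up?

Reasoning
The economical route is a single mAID-3HA knock-in used for both localisation and depletion, so the issue is whether one line can be trusted for both. Access to the degron seems likely, because a cytosolic C terminus faces TIR1. Speed also looks adequate. Membrane proteins may take hours to clear, but tachyzoites divide roughly every six to eight hours, so loss should occur within about one cycle.

Trafficking is less secure. Relatives tolerate epitopes, which typically add one to four kilodaltons, whereas this cassette adds eleven, or about a hundred residues. Cytosolic tails often carry sorting signals, and export of multipass proteins competes with retention and disposal. If the tag slowed exit from the endoplasmic reticulum from twenty minutes to several hours, a large share would sit along the secretory route in a parasite doubling that quickly. Any auxin-independent degradation could further reduce the older, correctly delivered pool.

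This is only a risk, but the single line would not reveal it. Misplaced protein would still overlap convincingly with an organelle marker and could still vanish with auxin. Normal growth would offer little reassurance, since the transporter might be dispensable or a small correctly sorted fraction might suffice. With no antibody against the native protein, the error would pass straight into the choice of membranes for later analysis.

A smaller tag supplies the missing comparison cheaply. The same guide can be reused with an HA-only donor, and both lines can be cloned during the same few weeks. That tag could also disturb sorting, but it is the kind the related transporters are known to accept.

The plan is therefore to make endogenous 3HA-only and mAID-3HA lines in parallel in the TIR1 background, with identical downstream sequences, and assign the organelle from the 3HA line against the marker panel. Agreement between the lines would give reasonable confidence to proceed with an auxin versus vehicle time course, following HA loss and division. If they disagree, the small tag provides the working location, and the degron fusion needs redesigning before depletion is interpreted.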